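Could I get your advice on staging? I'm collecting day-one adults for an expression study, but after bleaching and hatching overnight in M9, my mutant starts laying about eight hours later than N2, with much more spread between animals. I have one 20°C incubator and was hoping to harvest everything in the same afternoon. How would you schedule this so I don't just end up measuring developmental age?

Give the mutant an eight-hour head start, then resynchronise both strains by picking mid-L4s. The offset corrects the average delay, and picking removes most of the spread.

Stagger the bleaches too, so both strains spend the same time starving in M9. For example, bleach the mutant at noon on Sunday and N2 at 8 pm, then plate them at 8 am and 4 pm on Monday. From Wednesday morning, watch for the Christmas-tree vulva, which N2 usually reaches around 42 to 46 hours after feeding. Pick both strains within an hour or two of each other, and harvest about 24 hours later on Thursday. Plate three or four times as many mutants as you need, in batches a few hours apart, so one batch will be right.

Rehearse once with about 20 singled L4s per strain, timing the first egg. If the mutant also lags after L4, pick it correspondingly earlier. Check when embryos first appear in the uterus, because an egg-laying defect can masquerade as slow development, and retained embryos contribute RNA. If the spread remains large, select animals just after the final moult instead.

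Collect four independent replicates, alternating which strain you harvest first. It's worth also freezing N2 about four hours either side of the main harvest, to reveal which genes change with age alone. For RNA-seq, RAPToR can estimate any remaining age difference.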